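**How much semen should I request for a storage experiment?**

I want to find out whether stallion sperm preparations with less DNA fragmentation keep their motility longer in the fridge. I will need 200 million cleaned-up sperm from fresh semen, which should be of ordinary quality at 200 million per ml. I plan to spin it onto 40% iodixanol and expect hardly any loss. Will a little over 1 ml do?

Request about 2.5 ml, and load it in 30% iodixanol between 40% and 20% layers. Your planned spin loses so little because dead and fragmented sperm float on 40% too, so you would be storing an essentially unselected sample. In 30%, good sperm mostly rise while damaged ones mostly sink.

Spin at 1,000 × g for 20 minutes and take the 20%/30% interface. Expect roughly two-thirds less fragmentation and just over half your sperm back. Highly fragmented semen returns nearer a fifth, but for your ordinary sample, book 2.5 ml.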